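A marker is called specific after a finite survey, and populations outside that survey may share it. Immunologists discard CD14-bearing cells to remove monocytes, which works well in blood. In human liver, some vigorous T cells also carry CD14, so the rule throws away part of the response being measured.

Similarly, microbiologists recognise an introduced Staphylococcus strain by seven conserved genes. Bacteria already living in a mouse can match at all seven, making failed colonisation look successful. Each rule captures an unintended population along with its target.

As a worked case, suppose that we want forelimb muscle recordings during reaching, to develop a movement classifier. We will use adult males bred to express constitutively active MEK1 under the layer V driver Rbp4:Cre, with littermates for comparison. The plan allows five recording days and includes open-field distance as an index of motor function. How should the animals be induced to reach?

The selection rule is now genetic, and it is applied to every organ. Corresponding to the discarded T cells and resident bacteria are cells of the liver, where Rbp4:Cre also recombines. The mutants have enlarged livers, so differences labelled cortical may be partly systemic. Better identification would repair the first two cases, but here the bystanders have been altered, and husbandry must change.

Conventional mild food restriction can cause illness and death in these mice, for reasons still unresolved. Instead, familiarise them with sucrose pellets for at least a week, followed by two days each of habituation and shaping. Fast both genotypes for only 2-4 hours before one daily 5-minute recording, monitoring body condition throughout. Enter reduced open-field distance as lower spontaneous activity, with liver pathology named as a possible contributor.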